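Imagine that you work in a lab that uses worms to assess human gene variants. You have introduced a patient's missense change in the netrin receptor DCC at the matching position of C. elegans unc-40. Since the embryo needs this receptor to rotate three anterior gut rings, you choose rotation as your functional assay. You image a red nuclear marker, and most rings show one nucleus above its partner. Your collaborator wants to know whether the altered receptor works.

Before you answer, ask what a dead receptor would look like. It could look much like this. Two cells can stay on the left and right while one nucleus sits high and the other low. You could call a variant nearly harmless when it abolishes rotation. We don't know the size of that error for a new allele, so you have to see the cells themselves.

Give the intestinal membranes one colour and all membranes a second. Run wild type and an unc-40 null alongside your variant, at matching stages. The cells start creeping at around 340 minutes, covering only 0.1–0.2 micrometres a minute, so take your confocal stacks at about 395–440, before the embryos wriggle. Check that window in your wild type.

Now reslice so that you are looking down the gut. Your three rings lie between the four cells of int1 and int5, beside the germ cells. Make sure int2 has closed as a pair. Three or four cells there mean failed intercalation, which gets its own column.

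Picture a clock face. Twelve is the hypodermis between the dorsal muscles, and six is the ventral neurons. Where do the two cells meet? If they meet near twelve and six, the ring hasn't rotated, wherever its nuclei are. If both boundaries have travelled the same way, to around three and nine, it has. One boundary moving alone isn't enough.

Which way did it go? The final picture can't tell you, so film from before rotation, about every eight minutes. Seen from the anterior, a normal turn is clockwise and carries the right cell over the top.

Lastly, test your own scoring. Some wild-type rings will be unfinished. The null should almost always fail in int3 and int4, while roughly a third of its int2 rings turn, mostly backwards. Once your controls behave that way, compare the variant with them, ring by ring.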